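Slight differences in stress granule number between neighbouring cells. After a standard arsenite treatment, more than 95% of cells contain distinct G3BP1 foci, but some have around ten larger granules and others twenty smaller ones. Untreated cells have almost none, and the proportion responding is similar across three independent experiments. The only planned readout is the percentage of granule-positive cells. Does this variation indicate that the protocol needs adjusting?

No, your protocol is working well. Stress granules fuse as they mature, and neighbouring cells differ in size and response timing, so ten large granules in one and twenty small ones in another is normal. Both count as positive, and a reproducible response above 95% with clean untreated controls is just what you want.

Keep the treatment as it is and score with one fixed rule, such as at least three distinct cytoplasmic G3BP1 foci. Count around 100 to 200 cells per condition across several fields, ideally blinded and chosen in the DAPI channel. Then report the percentage from each of your three experiments, with their mean and standard deviation.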